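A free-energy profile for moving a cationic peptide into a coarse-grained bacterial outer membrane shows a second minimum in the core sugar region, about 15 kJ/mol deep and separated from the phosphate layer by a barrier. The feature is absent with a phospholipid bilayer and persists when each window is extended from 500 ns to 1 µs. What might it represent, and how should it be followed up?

It most likely represents a real intermediate in the model, with the peptide held by anionic core groups before it must shed water and displace divalent ions to reach the lipid A phosphates. LPS rearranges so slowly, however, that stability over 1 µs doesn't exclude trapping.

1. Count peptide contacts with core charges, ions and water across the existing windows to identify the interaction.
2. Repeat the well and barrier windows from three independent starts, including outward pulling. If they disagree, use replica exchange between windows. In Martini 2, displacing calcium can freeze LPS headgroups and nearby water in every repeat, so also check time-averaged water density maps for sharp spots.
3. Release unbiased runs from the well to check that the peptide lingers.
4. Try lipid A alone or neutralised core charges, which should remove or weaken it.

Before trusting the depth, backmap and check the contacts atomistically, since coarse-grained sugars can be too sticky.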